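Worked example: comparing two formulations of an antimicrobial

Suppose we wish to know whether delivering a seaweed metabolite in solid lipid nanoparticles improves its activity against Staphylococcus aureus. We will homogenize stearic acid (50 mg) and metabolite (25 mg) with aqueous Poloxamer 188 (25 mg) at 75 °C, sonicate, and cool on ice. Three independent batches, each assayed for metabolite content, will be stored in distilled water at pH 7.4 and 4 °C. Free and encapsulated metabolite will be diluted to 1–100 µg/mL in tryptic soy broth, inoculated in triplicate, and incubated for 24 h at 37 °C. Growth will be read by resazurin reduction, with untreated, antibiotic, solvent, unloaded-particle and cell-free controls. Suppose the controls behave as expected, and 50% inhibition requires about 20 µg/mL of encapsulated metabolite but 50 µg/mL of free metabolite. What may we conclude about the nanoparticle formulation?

If this comparison misled us despite good controls, the likeliest unseen step would be the move from distilled water into warm broth. Salts screen the charge on stearic acid particles and peptides can adsorb to them, so particles that were well dispersed in storage might clump during incubation. None of the growth controls measures size.

Heavy clumping is not especially likely, though. Poloxamer 188 provides steric stabilisation that is fairly insensitive to broth-level salt, there is plenty of it relative to lipid, and 37 °C is well below the melting point of stearic acid. Some aggregation could occur, but it would generally reduce surface area and delivery, making the formulation look worse. To manufacture the advantage, settling would have to concentrate metabolite around the bacteria enough to give a 2.5-fold shift. That is a less likely explanation, and it would alter the mechanism rather than the observed potency. Sizing particles in broth at the start and after 24 hours matters mainly if you want to credit their nanoscale size.

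We might also worry about the dose or an apparent effect of the carrier. Batch assays account for metabolite lost during hot processing, provided the dilutions use those values. The unloaded particles show that the roughly 40 µg/mL of stearic acid present at the midpoint does not explain inhibition by itself, and the cell-free wells address direct interference with resazurin. There is little room for these to produce the difference.

We may conclude that the formulation is about 2.5 times as potent as free metabolite against this S. aureus strain, measured as 50% inhibition of resazurin reduction after 24 hours in this broth. Better dispersion or delivery of a poorly soluble compound is the likeliest reason. The result does not establish killing or uptake of intact particles, but the improvement in activity stands.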